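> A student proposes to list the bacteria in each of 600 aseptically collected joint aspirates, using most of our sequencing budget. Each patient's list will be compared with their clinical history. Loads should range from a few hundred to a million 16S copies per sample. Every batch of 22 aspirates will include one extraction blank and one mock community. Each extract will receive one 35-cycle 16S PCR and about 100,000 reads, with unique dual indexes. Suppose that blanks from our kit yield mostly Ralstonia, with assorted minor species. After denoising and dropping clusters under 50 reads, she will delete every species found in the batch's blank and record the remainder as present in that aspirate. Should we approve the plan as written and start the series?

The plan depends on one blank revealing every contaminant that could appear in 22 aspirates, so I would start with where false entries might come from. Index hopping is largely handled by unique dual indexes, and sequencing errors by denoising. Ralstonia should appear in every blank and be removed reliably.

The assorted minor species are harder. If they arrive at around one molecule per reaction or fewer, each tube receives a different random handful from the kit's larger pool. A contaminant that reaches one tube in ten will be missing from the blank nine times in ten, yet turn up in about two aspirates per batch. Across many such species, that gives each patient an apparently individual flora.

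Would the 50-read cutoff remove them? In an aspirate with a million copies it would, since one molecule earns about a tenth of a read. But with 500 total templates and 100,000 reads, one molecule earns about 200 reads, and 35 cycles can readily amplify it. Denoising will keep it because the sequence is real. The mock community, if run at ordinary concentration, would look clean throughout.

I might hope that these errors would merely add noise across 600 patients. However, they pass the cutoff mainly in samples with low loads, and load probably tracks infection and antibiotic treatment. They could therefore create convincing clinical associations. Deleting everything seen in any blank would not rescue the lists either, because staphylococci and Cutibacterium are known both as contaminants and as joint pathogens.

What separates a stray molecule from a real resident is that the resident should recur when the same fluid is sampled again, at a level that blanks rarely reach. One PCR per aspirate cannot show this.

I am fairly confident that the low-load lists would be unreliable, so do not approve the series yet. Pilot about twenty aspirates spanning the load range, each extracted and amplified twice independently, alongside a similar number of blanks. Count a species only when it recurs and exceeds its distribution across those blanks, then budget the series around that rule, even if it means fewer patients.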